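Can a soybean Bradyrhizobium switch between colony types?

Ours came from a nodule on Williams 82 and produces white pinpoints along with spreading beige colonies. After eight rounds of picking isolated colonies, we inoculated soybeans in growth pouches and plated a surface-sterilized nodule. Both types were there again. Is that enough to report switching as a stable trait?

**Best answer:** No. Two bacteria stuck together can seed one colony and inhabit one nodule, even when only one nodulates. Suspect a mixture until you have dispersed them.

Give a colony five minutes of maximum-speed vortexing in buffered sodium deoxycholate. The right strength is unsettled, so test weak solutions against buffer alone, making sure both types survive. Plate dilutions, allow at least seven days, and check whether several picks of each type breed true. Stable lines with different DNA fingerprints indicate separate strains. Consider switching if they match genetically, especially if both types still reappear.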